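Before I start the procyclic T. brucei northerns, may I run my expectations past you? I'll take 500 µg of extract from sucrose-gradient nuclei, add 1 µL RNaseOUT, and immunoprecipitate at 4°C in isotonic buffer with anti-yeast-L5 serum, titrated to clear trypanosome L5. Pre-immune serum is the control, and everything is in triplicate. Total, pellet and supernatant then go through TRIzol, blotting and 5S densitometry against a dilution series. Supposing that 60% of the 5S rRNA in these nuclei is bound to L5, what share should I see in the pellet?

The pellet share depends on how much L5 you capture and whether its RNA stays intact and attached. Antibody capacity would be the obvious limit with a serum raised against yeast protein. If L5 is roughly 0.1% of your extract, you have about 0.5 µg, or 15 pmol, which needs a few micrograms of cross-reactive IgG. Tens of microlitres of serum could supply that, and your titration to clearance already covers both weak binding and buried epitopes.

That serum also brings RNase. At a rough 0.1 to 1 µg/mL, 20 µL contributes 2 to 20 ng, whereas 1 µL of RNaseOUT is 40 units, nominally enough for around 100 ng of RNase A. It won't inhibit every trypanosome nuclease, but you are working cold with isolated nuclei and a compact, protein-protected RNA. Keep about 1 mM DTT present so that the inhibitor stays active. Substantial degradation seems unlikely and would show as pellet plus supernatant falling short of the total.

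The remaining concern is that 5S comes off L5 during incubation and washing. Halving your signal in 30 minutes of washes would require a complex half-life of about that length. L5 and 5S form a stable particle, and isotonic buffer at 4°C favours keeping it together. Both are also present at roughly tens of nanomolar during incubation, which favours binding. Some antibodies could displace RNA, but a polyclonal serum is unlikely to strip most of a preformed complex.

You should therefore see close to 60% of the input 5S in the pellet, realistically about 50 to 60% after handling losses, with roughly 40% in the supernatant and little in the pre-immune pellet. Correct for the fraction of each sample loaded, and your plan should work as it stands.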